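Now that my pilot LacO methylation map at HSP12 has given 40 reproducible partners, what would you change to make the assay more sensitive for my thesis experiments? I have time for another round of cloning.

I'd spend the cloning round on array position and methyltransferase expression. Forty reproducible partners means the assay works, and finding more depends on the array's reach and the background from untethered enzyme. In priority order, I would make these changes.

1. Move the array if it sits beside a nuclear pore attachment site. Check Mlp1 binding on both sides, ideally under your conditions. Within about 3 kb of a peak, you can get several-fold fewer distant partners despite good local signal, probably because tethering restricts motion. Try 7 to 9 kb from the nearest peak. The best offset is uncertain, so build two if you can, and keep the original for HSP12's closest partners.

2. Make the enzyme low-level and inducible. Integrate a single copy under an estradiol-responsive promoter, and try about 0, 2, 10 and 50 nM for 30 minutes to 4 hours. Avoid galactose induction, because HSP12 responds to carbon source.

3. Build a closely matched control. The same enzyme integration without LacO lets you correct for accessibility. An array at an unrelated locus additionally shows which partners are specific to HSP12.

4. Check the array before enlarging it. Repeats shrink, so confirm their length in each isolate. If yours is short, 128 to 256 repeats should capture more enzyme, but longer arrays can perturb the locus, so recheck HSP12 induction.

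5. Use four biological replicates, with conditions balanced across batches. Subsample your pilot reads first, and pay for greater depth only if the partner count is still climbing near full coverage.

6. Match labeling to the biology. If you want contacts of active HSP12, time the enzyme pulse to its induction. Keep harvest density and handling consistent, since mild stress or glucose depletion turns it on.

7. Change the readout only if it remains limiting. If you use IP, deep targeted bisulfite sequencing is a good way to quantify weak candidates, though less useful for discovery.

If you have room for another construct, try a longer flexible linker, around 20 to 30 residues, although the gain is less predictable.

Screen the variants alongside your pilot strain at one site beside the array, four known partners of varying strength and three negative regions. Choose by partner-to-background ratio, because local signal can saturate. Sequence the best one or two, plus any moved array, since this screen cannot reveal new partners. If none clearly improves on the pilot, keep the original and put the effort into replicates.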